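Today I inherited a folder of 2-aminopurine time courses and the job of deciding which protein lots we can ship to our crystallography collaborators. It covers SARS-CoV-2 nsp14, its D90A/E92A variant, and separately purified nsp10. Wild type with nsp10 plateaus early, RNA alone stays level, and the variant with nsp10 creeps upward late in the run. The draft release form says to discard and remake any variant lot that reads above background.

Rejecting this lot as contaminated could waste good protein. D90A/E92A may keep some nsp10-dependent activity, although labs disagree and nobody knows why, so I need my own check. I will run all three proteins singly, then each nsp14 with nsp10, matching concentrations and reading just as long against RNA alone. If one component reproduces the creep, I will suspect RNase in that stock. If only the mixture does, intrinsic catalysis is supported, though wild-type carryover is still possible. Before signing, I will cross-check on a gel and record the conditions and detection limit.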